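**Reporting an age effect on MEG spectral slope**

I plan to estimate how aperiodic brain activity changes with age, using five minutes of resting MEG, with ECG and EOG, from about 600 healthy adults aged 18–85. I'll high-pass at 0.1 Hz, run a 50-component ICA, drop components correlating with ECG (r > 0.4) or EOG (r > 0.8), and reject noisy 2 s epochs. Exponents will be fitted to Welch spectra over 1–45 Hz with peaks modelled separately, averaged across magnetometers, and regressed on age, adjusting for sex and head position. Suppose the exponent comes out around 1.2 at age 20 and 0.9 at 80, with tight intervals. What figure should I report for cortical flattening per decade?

The arithmetic is a fall of 0.3 over six decades, or 0.05 per decade. The difficulty is calling it cortical. Magnetometers readily detect the heart, whose signal has its own broadband spectrum across your fitting range and changes with age. ICA removes the strongest cardiac components, but weaker ones can fall below r = 0.4 or remain mixed with brain activity. Muscle activity and the sensor noise floor can also flatten the upper end of the spectrum.

These contributions can vary systematically with age, so 600 participants and tight intervals will not remove them. Their size cannot be inferred from your two exponents.

Fit the ECG exponent and see how including it changes the age coefficient, repeat the analysis with stricter cardiac and muscle removal, and check against empty-room spectra. Then see whether the trend persists in gradiometers and beamformed cortical sources.

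For now, report a decline of about 0.05 per decade in the sensor-level exponent after ICA, with its interval. A specifically cortical figure needs those further analyses.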